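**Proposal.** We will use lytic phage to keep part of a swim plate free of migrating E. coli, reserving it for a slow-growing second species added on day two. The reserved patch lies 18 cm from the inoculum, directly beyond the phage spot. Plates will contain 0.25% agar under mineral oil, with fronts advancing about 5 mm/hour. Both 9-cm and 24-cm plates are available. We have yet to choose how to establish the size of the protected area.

**Review.** Drying is the obvious objection to a two-day swim assay, but the oil takes care of that.

My concern is that the design needs a hole to persist in a population that seeks unused resources. Wherever consumers are removed, what they would have consumed remains, and it attracts their neighbours. Because the response builds gradually, a hole can be growing when first inspected and still be destined to close.

The phage makes such a hole, and the attractant left in it turns the surviving fronts toward each other. A 9-cm pilot would end while the sector still had straight, diverging edges. Projecting those edges would promise a generous refuge just where you are likely to have almost none. Depending on the phage and host, the flanks may well rejoin around 15 cm out, after which a narrow infection moves with the front and clears only a thin strip.

Map the area directly on the 24-cm plates. First passage the host from its leading edge until its speed is stable, since faster mutants distort the outline. Inoculate near a corner, place phage about 2 cm ahead, and photograph for about 48 hours. Use differences between successive frames to distinguish the advancing front from later lysis behind it, and follow the gap until its width levels off. Plan to move the reserved patch back into the broad part of the sector, choosing its position from the complete outline.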